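Two equally purple extracts might persuade you that two bacterial films took up equal stain. But one film can keep more dye on the glass when ethanol is added, and you pour off and read only what came free. A real difference goes unseen.

You might be just as unfair to vesicles loaded with fluorescent cargo. Spin a small batch to clean it, and almost all the signal can disappear, probably because the vesicles are poorly recovered. Both readings omit target abandoned during handling.

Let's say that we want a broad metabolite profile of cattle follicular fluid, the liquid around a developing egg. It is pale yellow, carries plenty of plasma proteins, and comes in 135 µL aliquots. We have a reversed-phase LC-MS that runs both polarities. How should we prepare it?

We must separate something out, and every separation risks losing whatever prefers the rejected side. If we simply added acetonitrile, the protein could keep hydrophobic metabolites as the film keeps dye, and we'd underestimate them. Skipping cleanup, an option with vesicles, would foul our column.

Borrow from serum, where reaching 1% formic acid before acetonitrile boosts both polarities and steadies replicates, especially in positive mode, possibly by freeing bound metabolites. Neither weaker acid nor acid added afterwards matches it. Whether follicular fluid responds needs checking. Add 15 µL of 10% acid, vortex, add 600 µL of cold acetonitrile, chill and spin. Run five pooled replicates beside five unacidified ones, and keep the pretreatment if it gives higher, more consistent peaks without sacrificing the compounds you care about.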